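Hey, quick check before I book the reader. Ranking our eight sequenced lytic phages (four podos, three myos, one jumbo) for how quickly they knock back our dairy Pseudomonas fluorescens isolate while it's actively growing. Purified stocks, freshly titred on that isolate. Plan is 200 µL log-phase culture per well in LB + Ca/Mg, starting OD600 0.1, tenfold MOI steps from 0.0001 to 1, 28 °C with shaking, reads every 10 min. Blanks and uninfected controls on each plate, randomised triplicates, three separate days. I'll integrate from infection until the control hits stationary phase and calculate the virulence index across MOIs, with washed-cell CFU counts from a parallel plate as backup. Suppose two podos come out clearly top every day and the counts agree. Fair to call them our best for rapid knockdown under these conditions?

An optical virulence index works best with a host that grows as an even suspension and loses turbidity when killed. Dairy Pseudomonas fluorescens can depart from this by clumping, coating the well or producing polysaccharide. Shaking and a window confined to active growth limit those effects, while its fluorescent pigment absorbs little at 600 nm. Aggregation can also lower colony counts, but it is unlikely to imitate strong killing in both measurements across several doses on three days.

The phages could also break the link between turbidity and survival. A jumbo phage may leave doomed cells intact or enlarged for some time, making it look slower than it is. The washed-cell counts address this, because such cells generally fail to form colonies. Washing also reduces killing by free phage on the agar. Already infected cells can still die after plating, so counts alone do not time lysis, but agreement with the optical curves makes either distortion an unlikely explanation for the winners.

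Starting at an OD600 of 0.1 leaves only a few host doublings, so slower phages may achieve little at the lowest MOIs. That favours fast adsorption and short cycles, which are properly part of rapid knockdown. Ending integration when the control becomes stationary keeps late resistant regrowth from dominating the score. Oxygen may become limiting in 200 µL, but that is part of the stated conditions and applies to the controls too. Fresh titres on the same isolate make doses comparable, purification limits lysate effects, and 28 °C with added calcium and magnesium suits the host and supports adsorption.

None of these risks is strong enough to justify a change, so the experiment should go ahead as planned. If the same two podoviruses lead clearly each day and the counts agree, it is fair to call them the best of these eight for rapid knockdown of this actively growing isolate under these conditions. The risk of that reading being misleading is low.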